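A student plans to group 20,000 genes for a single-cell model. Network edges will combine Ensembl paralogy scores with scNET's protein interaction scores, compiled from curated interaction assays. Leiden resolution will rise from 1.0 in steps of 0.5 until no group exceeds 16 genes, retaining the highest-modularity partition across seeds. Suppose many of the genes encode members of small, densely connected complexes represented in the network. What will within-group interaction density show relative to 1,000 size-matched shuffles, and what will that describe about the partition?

A gene in a small, dense complex has many edges pulling it towards its partners. As resolution rises, its weak links to other complexes stop holding groups together first, so it tends to remain with its closest partners. Shuffling instead places it among genes with which it rarely interacts. The size cap will split large complexes and some small ones, but erasing the contrast would require fragmentation almost into single genes, which is unlikely for densely connected sets.

Predicted or text-mined associations could make groups look coherent without physical evidence. Here, however, the interaction scores come from curated assays, so that concern does not apply. Paralogy edges may unite relatives that do not bind each other, but with many dense complexes present, this should only dilute the enrichment, provided density is counted on interaction edges.

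Within-group interaction density should therefore lie far above the shuffled values, probably exceeding all 1,000, for an empirical p of about 0.001. This describes a partition that keeps experimentally observed interaction partners together despite the 16-gene limit. Because those edges helped build the groups, it confirms that the clustering worked as intended, without independently validating their biology or their usefulness to the model.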